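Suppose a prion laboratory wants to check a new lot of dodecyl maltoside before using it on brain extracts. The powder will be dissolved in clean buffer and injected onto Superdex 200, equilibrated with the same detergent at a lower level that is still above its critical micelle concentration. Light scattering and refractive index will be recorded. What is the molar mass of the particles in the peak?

For small, dilute particles, excess scattering is R = ΣKᵢcᵢMᵢ, where K is the optical constant, c the mass concentration and M the molar mass.

In detergent-free eluent, some large, detergent-treated rodent prions elute beside micelles, whose term can dominate. Labs' findings differ, so those samples need checking with blanks and sedimentation.

This sample contains no protein, leaving one term: R = KcM. Refractive index gives c = Δn/(dn/dc), so M = R/(Kc). Use the detergent's dn/dc for both c and K, and report M as the micelle mass.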